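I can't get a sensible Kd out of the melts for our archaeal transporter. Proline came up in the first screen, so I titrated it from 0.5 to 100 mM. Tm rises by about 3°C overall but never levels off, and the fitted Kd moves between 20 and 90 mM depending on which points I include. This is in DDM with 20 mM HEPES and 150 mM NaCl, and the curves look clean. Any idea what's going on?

The likeliest problem is the fit, because Tm isn't expected to level off when a site saturates. Ligand keeps favouring the folded state, so above the Kd, Tm continues rising roughly with the logarithm of concentration. A hyperbola therefore returns a Kd that depends on where you stop. A thermodynamic model, with the shift approximately proportional to ln(1 + [L]/Kd), is more appropriate, but DDM melts are usually irreversible, so even that gives only an apparent value near the melting temperature.

The second concern is that some of the shift may be nonspecific. Proline is a stabilising osmolyte, and 3°C by 100 mM is modest. Replot against linear concentration: a straight line suggests a solvent effect or very weak binding, whereas a steep start that bends over suggests a site. Then run L-proline, D-proline and glycine side by side at 1, 10, 30 and 100 mM, in triplicate, with stocks made in assay buffer and pH checked. A clear preference for L-proline supports binding. If all three match, I'd set the hit aside. If you can, also try 10 and 50 mM proline on transporters with unrelated substrates, ideally from the same family and in the same buffer and detergent. Nonspecific shifts also grow with dose, so yours should clearly exceed theirs.

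Third, binding could be real but weak under these conditions. Many proline transporters are sodium coupled, and if yours comes from a halophile, 150 mM may be far too little. Compare 150 mM and 1 M NaCl with matching KCl, each against its own proline-free control, going to 2 M or more for an extreme halophile. A larger shift in sodium would be good evidence for coupled binding. If it comes from an acidophile, try pH 5 to 6 as well.

If the effect proves specific, measure affinity at a fixed temperature. Tryptophan fluorescence titration is the cheapest option if the signal changes, while ITC or scintillation proximity only makes sense if better conditions bring the Kd into the micromolar range. If binding stays weak, measure uptake in cells or proteoliposomes and report a Km. For now, report the shift at a stated concentration.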